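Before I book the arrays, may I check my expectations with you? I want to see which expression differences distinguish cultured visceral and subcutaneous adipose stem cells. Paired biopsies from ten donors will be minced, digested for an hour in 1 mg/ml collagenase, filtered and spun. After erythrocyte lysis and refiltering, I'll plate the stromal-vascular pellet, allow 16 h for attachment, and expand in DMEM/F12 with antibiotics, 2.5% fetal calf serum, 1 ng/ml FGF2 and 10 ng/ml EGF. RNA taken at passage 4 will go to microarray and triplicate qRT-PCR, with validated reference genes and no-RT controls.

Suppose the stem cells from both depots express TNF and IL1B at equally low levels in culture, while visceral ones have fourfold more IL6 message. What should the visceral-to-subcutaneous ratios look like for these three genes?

The ratios should follow the message levels in the cells at harvest, unless the preparation adds an inflammatory signal of its own. That deserves a moment with these three genes, because an hour in collagenase can induce all of them, and the stromal-vascular pellet contains macrophages, often more from visceral fat. If you were extracting RNA from the fresh pellet, I would worry.

But you are harvesting at passage 4, probably a few weeks later. These transcripts turn over within minutes to hours, and the digestion response subsides over days. Macrophages barely divide in this medium and tend to stay behind at trypsinization, so four passages of stromal expansion should leave very few. Both depots also get the same digestion, serum and growth factors, and pairing removes much of the donor variation. I don't see the isolation shifting your comparison.

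That leaves the arithmetic. Equal expression gives a ratio of one however low the level, although TNF and IL1B may sit near array background and come up late in qRT-PCR, so individual donors will scatter more for those two. A fourfold difference is about two cycles at good efficiency, which ten pairs should resolve comfortably, even if the array compresses it a little.

Expect visceral-to-subcutaneous ratios of about 1 for TNF, about 1 for IL1B and about 4 for IL6, or log2 differences of 0, 0 and 2.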